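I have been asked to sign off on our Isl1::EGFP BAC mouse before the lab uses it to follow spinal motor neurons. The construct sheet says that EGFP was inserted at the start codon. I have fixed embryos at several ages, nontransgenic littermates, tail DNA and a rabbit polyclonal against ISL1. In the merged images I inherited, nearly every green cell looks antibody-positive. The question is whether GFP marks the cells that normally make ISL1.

My first impulse is to count yellow cells, but that assumes the antibody sees only native ISL1. If the construct kept a little coding sequence in frame with EGFP, the antibody could bind the reporter itself. Even cells expressing it in the wrong place would then score as correct. I need to settle that before counting.

I will start by staining transgenic and nontransgenic sections together and examining single confocal planes. ISL1 should be nuclear. Staining that follows GFP through cytoplasm and axons only in transgenics would worry me. I will also raise the gain, because a bright fusion could make me overlook dim, GFP-negative nuclei and overestimate coverage.

Next I need the real junction. I will amplify tail DNA with one primer in the 5′ untranslated region and one in EGFP, sequence the product, translate it and compare any native residues with the immunogen. A couple of dozen residues can be enough. Nobody knows how common such leftovers are, so I cannot guess the answer.

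If there is a fusion, I will express it in cells lacking ISL1 and see whether staining follows it. Plain EGFP will control for bleed-through, and leaving out anti-GFP will test secondary cross-reactivity.

Should the antibody recognize it, the inherited overlap is no evidence of fidelity. I would then stain the motor neuron marker HB9 alongside ISL1 in nontransgenics, and alongside GFP in age-matched transgenics. With X standing for ISL1 or GFP, composition is N(X+ and HB9+)/N(X+), and coverage is N(X+ and HB9+)/N(HB9+). Both should agree between groups, including across the period when some motor neurons turn ISL1 down.

That would support agreement between populations. A claim about individual cells would need an antibody or RNA probe against something the reporter lacks. If the reporter carries no recognized epitope and staining matches the littermates, I can simply count yellow cells after all.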